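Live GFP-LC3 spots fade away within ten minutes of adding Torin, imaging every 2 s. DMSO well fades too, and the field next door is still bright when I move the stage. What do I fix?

Fix the light exposure, because this is photobleaching. The DMSO well fades too and the neighboring field stays bright, so the loss follows the illumination. Imaging every 2 s gives 300 exposures in ten minutes, before much of the Torin response has even developed.

I'd make these changes in order:

- Take one frame every 1 to 2 minutes for 1 to 2 hours. Puncta usually build over about 15 to 60 minutes, so you'll miss little.
- Cut excitation to about a quarter of its current level and start with 50 to 100 ms exposures. Recover signal with 2 × 2 binning or more gain, and use your highest NA objective.
- Check that the light is off between frames, since an open shutter would undo the benefit of the longer interval.
- Use one plane or three to five z slices, and focus with transmitted light or hardware autofocus.

Test the settings on a fresh DMSO field for the full run. Aim for less than about 10% loss of whole-cell fluorescence, with puncta counts similar to those in a field imaged only at the start and end. That comparison also catches light stress, which can itself induce autophagy. Then record a few baseline frames and add Torin, typically 250 nM for Torin 1, in prewarmed medium.

If you need 2 s resolution to track individual spots, take one-minute bursts on a fresh field each time, ideally on a spinning disk. If fading persists, try a low-background imaging medium without phenol red or riboflavin so you can lower the power further, or fix separate wells at 0, 30, 60 and 120 minutes. Don't rely on bleach correction, as it can't recover spots lost in the noise.

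Once bleaching is controlled, individual spots will still disappear as GFP is quenched in acidic autolysosomes, which is normal.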